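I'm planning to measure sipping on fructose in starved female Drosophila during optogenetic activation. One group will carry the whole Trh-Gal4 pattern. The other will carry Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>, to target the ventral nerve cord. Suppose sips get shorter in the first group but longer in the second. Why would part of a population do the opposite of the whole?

That reversal does occur in males starved for about a day and given 5 mM sucrose. The flip-out lengthens their sips, while the full driver and its brain portion, selected with tsh-Gal80, both shorten them. Your experiment would show whether it extends to females on fructose.

Which cells cause it is still an open question. Besides the cord, the flip-out labels a few brain cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells lie in a position similar to that of sugar-responsive neurons and could encourage feeding, against the net action of the brain population. Or cord neurons could do it alone, perhaps by slowing locomotion. The reversal fits either account.

Check the tagged effector in both brain and cord in several of your experimental females. Use matching acquisition settings for full-driver flies, which should show clear brain cells, and for siblings lacking the effector, which show background. If the SEL and PLP cells are there, name them alongside the cord neurons as the population whose activation lengthens sips.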